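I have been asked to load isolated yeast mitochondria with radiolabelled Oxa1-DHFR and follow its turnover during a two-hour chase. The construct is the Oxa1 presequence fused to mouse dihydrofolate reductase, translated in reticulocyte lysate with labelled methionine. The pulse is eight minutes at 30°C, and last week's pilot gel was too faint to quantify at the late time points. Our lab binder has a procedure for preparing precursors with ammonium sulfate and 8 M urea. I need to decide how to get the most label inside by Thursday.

My first instinct is to unfold the DHFR so that it cannot slow translocation. But Oxa1 has a strong presequence, and it binds TOMM34, a co-chaperone in the lysate that limits aggregation and promotes import, partly through Tom70. Precipitation followed by urea probably strips off that help, so the binder's procedure could make my bands fainter. I will leave the precursor in its lysate and add it straight to the mitochondria.

1. I will keep the translation undiluted. A dilute working stock is a bad idea, since this protein can aggregate within ten minutes at 30°C without mitochondria.
2. I will warm 50 µg of mitochondria per sample, with Tom70 intact, for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH.
3. The lysate goes in last, with immediate mixing. I will start at 1% by volume, then raise lysate and mitochondria until the imported signal levels off.
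4. I will stop the pulse with a tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

The evidence covers only a few DHFR fusions and does not distinguish precipitation from urea, so I want a check under my own conditions. I will split one translation, denature half, and give both halves my eight-minute pulse. Each gets proteinase K at 100 µg/ml for 30 minutes on ice. Each also needs a control without membrane potential, because folded DHFR can survive protease outside the organelle.

Efficiency is protected mature signal divided by input precursor signal, multiplied by the ratio of precursor methionines to mature methionines. However, I will choose by absolute protected signal, since that includes precipitation losses and is what my chase depends on.

If loading stays poor, I will spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for aggregated label in the pellet.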